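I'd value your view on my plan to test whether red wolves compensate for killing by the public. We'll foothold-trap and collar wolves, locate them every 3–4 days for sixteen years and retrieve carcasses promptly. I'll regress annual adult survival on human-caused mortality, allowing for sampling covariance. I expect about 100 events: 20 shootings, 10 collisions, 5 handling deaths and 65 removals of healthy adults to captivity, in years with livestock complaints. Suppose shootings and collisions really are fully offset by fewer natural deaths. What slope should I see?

My first question is what actually moves the horizontal axis. Shootings and collisions supply 30 events, or about two a year. Handling deaths supply about 0.3 a year, too few to matter. Removals supply about four a year, and they come in bursts. If they fall in half the years, I get roughly eight in those years and none in the others, giving a variance near 16. Public killing, if scattered fairly randomly, has a variance near two.

A pooled slope weights each component by its share of that variance, so removals control roughly 90% of it. Even without clustering, they would control about two-thirds. If I score a removal as a death, it lowers survival by definition, although the wolf is alive in captivity. Correcting for sampling covariance won't undo that, because complaint years produce real differences in the removal rate.

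Could removals be offset too? They might be if taking wolves away relieves competition enough to save others. But the supposition covers only shootings and collisions, and these are healthy adults chosen because of livestock complaints, with no reason to think they were about to die. Natural deaths can also run out. Offsetting eight removals requires eight fewer natural deaths that year, whereas fifty adults with an illustrative 10% natural mortality supply only five in total.

I would therefore expect a slope of roughly −0.7 to −0.9, even with public killing fully compensated. It would look like additivity while mainly measuring the programme's own removals. To ask your question, I would censor removed wolves at capture, keep handling deaths separate, and regress survival on shooting and collision mortality alone, with removal rate as a covariate. That slope should be near zero under your supposition, although 30 deaths over sixteen years may leave it too imprecise to distinguish from −1.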